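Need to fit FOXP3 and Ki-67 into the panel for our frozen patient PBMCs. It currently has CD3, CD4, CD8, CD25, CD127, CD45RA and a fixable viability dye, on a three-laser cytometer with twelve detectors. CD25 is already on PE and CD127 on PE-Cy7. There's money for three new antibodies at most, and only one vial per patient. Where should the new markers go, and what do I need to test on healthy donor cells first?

I'd put FOXP3 on Alexa Fluor 647 (clone 259D or 236A/E7) and Ki-67 on BV421 (B56 or Ki-67), assuming violet, blue and red lasers. Both are bright and interfere little with CD25 and CD127. Ki-67 also works well on Alexa Fluor 488 if BV421 is taken. Save the third purchase for moving any marker that already occupies the APC channel, such as CD8 to APC-H7.

Use a transcription factor fixation and permeabilization kit, since ordinary cytokine buffers give poor FOXP3 staining. Stain for viability and surface markers first, fix for 30 to 45 minutes, then stain intracellularly for 30 to 60 minutes.

On healthy PBMCs frozen like your patient samples, check the following:

- Titrate both new antibodies, including some cells stimulated for three days as a Ki-67 positive control.
- Compare surface staining with and without fixation, because CD127 resolution and PE-Cy7 can suffer.
- Run fluorescence-minus-one controls for FOXP3, Ki-67, CD25 and CD127, and fix your compensation controls identically.
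- Rehearse at the patient cell number. Expect Tregs at roughly 5 to 10% of CD4 cells, and aim to collect a few thousand.

Spin harder after fixation, around 600 to 800 g, to limit losses. Include an aliquot of the same healthy donor in every patient batch to reveal drift.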